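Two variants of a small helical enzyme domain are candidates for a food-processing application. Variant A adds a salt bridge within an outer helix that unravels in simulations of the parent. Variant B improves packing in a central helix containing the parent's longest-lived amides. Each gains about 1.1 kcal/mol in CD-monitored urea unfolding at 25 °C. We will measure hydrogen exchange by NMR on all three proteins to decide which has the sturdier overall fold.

Predictions will be set by the position of each change. Applying exp(ΔΔG/RT) alone would assign both variants about sixfold slowing. That is reasonable for B. For A, we anticipate a core ratio near unity, because strengthening an independently melting helix can shift the CD signal and inflate an apparently sound two-state fit. Few data underpin this distinction, so no numerical correction will be imposed.

All three proteins will be measured at common times, under conditions matched to the titrations and after screening for self-association. Most spectra will fall between one quarter of the parent's core half-life and three half-lives, giving rates to about 5% if signal permits. Additional late spectra will define any large slowing. Rapid one-dimensional acquisitions at the outset will monitor A's outer helix, its likeliest site of improvement.

Assuming EX2 behavior, we will obtain PF = k_intrinsic/k_observed and ΔΔG = RT ln(PF_variant/PF_parent). Ranking will rest solely on the slowest core amides. If A falls well below its CD value, we will seek more helical chemical shifts and reduced protease cleavage as signs of a local benefit.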